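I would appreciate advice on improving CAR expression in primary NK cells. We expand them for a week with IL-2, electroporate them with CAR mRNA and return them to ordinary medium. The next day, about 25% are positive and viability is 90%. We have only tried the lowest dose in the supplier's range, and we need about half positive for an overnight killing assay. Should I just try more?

Yes, titrate upward. Thin medium limits delivery when a viral vector, such as BaEV lentivirus, must engage receptors on NK cells, and thickening to about 3 centipoise then helps more than extra vector does. Your mRNA enters through electrically opened pores, so that receptor step is absent. Keep your usual medium and test your present dose alongside twice and four times as much, with a mock electroporation control. Measure expression and viability the next day, and choose the lowest dose meeting your target. If expression plateaus, adjust the pulse settings.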